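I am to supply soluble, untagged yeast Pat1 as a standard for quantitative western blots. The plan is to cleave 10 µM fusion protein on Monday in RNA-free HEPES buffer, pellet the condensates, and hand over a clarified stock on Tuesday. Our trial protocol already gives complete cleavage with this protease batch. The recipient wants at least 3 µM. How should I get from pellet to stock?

The obvious worry is leftover fusion protein, but cleavage with this batch is complete, so I can drop that.

What bothers me is the unassigned night. Molecules left in close company can keep changing partners and arrangements, so that the form I prepared gradually gives way to another. Crystallographers meet this when a freshly separated paired form of a protein drifts back into a mixture in the refrigerator and stops crystallising.

My equivalent is the pellet, which probably matures as it sits. If I leave it until Tuesday, I risk spinning much of my standard away during clarification.

I can't reason my way to the solvent, but the behaviour of Pat1 is known. It condenses below 1 µM, so no dilution the recipient would accept is likely to help. Salt and glycerol fail too. Arginine works, and it takes less at one hour than at 24.

So I'll first resuspend small pellets, under an hour old, in 0, 50, 100, 250, 500 and 750 mM pH-adjusted arginine at the final stock concentration. The evidence comes from imaging, so I must measure yield myself, comparing supernatant and unspun bands. The lowest dose giving nearly full recovery goes onto Monday's pellet immediately and stays in the stock.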